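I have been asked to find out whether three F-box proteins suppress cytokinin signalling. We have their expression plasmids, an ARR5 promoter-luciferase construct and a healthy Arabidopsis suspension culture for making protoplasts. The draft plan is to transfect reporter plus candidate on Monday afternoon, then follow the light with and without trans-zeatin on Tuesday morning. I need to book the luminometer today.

Tuesday is too late. Overnight, basal light will climb and hide most of the induction, presumably because luciferase accumulates. I will transfect on Monday morning, start reading six hours later, add zeatin or mock at hour seven and record until hour seventeen. Even then, the reporter alone will respond too weakly for me to see suppression, so I will include 1 µg of plasmid expressing the B-type regulator ARR2 per 200,000 protoplasts. For each F-box protein, I will compare the zeatin-minus-mock integrated signal with that from ARR2 without candidate.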